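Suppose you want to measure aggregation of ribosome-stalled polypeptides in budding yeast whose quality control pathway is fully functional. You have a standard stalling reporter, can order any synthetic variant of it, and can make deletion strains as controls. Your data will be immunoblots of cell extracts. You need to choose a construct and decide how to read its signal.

**1. Is removing the reporter's lysines enough?**

Not necessarily. Ltn1 ubiquitylates stalled chains on lysines, marking them for degradation, while Rqc2 adds the alanine-threonine (CAT) tails that drive aggregation. Removing lysines allows tailing in wild-type cells, but lysine-free GFP stalled at twelve rare arginine codons shows no aggregates in plain extracts. Ordinary reporters suffice if LTN1 can be deleted, which this question rules out.

**2. What should you build?**

Try the entire Protein A design. Give a ZZ domain three N-terminal HA copies, change every lysine to arginine using yeast-preferred codons, and keep the junctions lysine-free. Add a hammerhead ribozyme and in-frame GFP with no intervening stop. This gives smears at the tail and aggregate positions, although the evidence is limited and rests on migration alone. Why it differs from GFP is unknown. Protein abundance, stall trigger and tag number are all candidates, so exchanging only the protein is not established to work.

**3. How do you decide that it works?**

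Clear lysates for five minutes at 1,000 g, because aggregates pellet at 16,000 g. Boil in SDS and blot up to the wells. Expect a tail smear just above the monomer position and a much slower smear, without a clear monomer band. A discrete full-length fusion comes from uncleaved mRNA and is not an aggregate.

Run the lysine-containing version and controls that stop before the stall signal, in wild-type and rqc2Δ cells. Add an ordinary reporter in ltn1Δ cells, and fix extraction or transfer if that shows no aggregates.

If you see only tails, try immunoprecipitation after two hours of 75 µM MG132 in medium with 0.1% proline and 0.003% SDS. This reveals aggregates of lysine-free GFP, but they need not reflect uninhibited cells.

Accept a reporter only when your assay conditions give a smear near the wells that disappears without RQC2.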